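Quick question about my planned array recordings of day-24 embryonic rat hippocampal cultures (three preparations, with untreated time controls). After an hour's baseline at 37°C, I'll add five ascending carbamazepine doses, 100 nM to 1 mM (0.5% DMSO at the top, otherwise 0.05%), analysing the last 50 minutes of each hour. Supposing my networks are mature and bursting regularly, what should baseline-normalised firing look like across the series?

I'll follow the carbamazepine from stock to spikes. The top dose implies a 200 mM stock, and 1 mM is around its aqueous solubility limit, so some could remain as crystals. Even half staying dissolved would strongly block sodium channels, though. I'd expect little loss to plastic or metabolism over these hours, and ten minutes should allow it to reach the neurons. There it suppresses repetitive firing, while shrinking some surviving spikes below detection.

The DMSO travels with it and jumps tenfold at the last step, which untreated controls won't capture. Could that mislead me? At 0.05% it should be negligible, and 0.5% might shift firing modestly, far too little to mimic or mask near-silencing. Matching the vehicle in your time controls would tidy that up.

So I'd expect firing near 100% of baseline at 100 nM and 1 µM, little change or a modest fall at 10 µM, a marked fall at 100 µM, and near-silence with bursts abolished at 1 mM. My rough midpoint is several tens of micromolar to 100 µM, with untreated cultures staying near baseline. I'd treat the top concentration as nominal.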